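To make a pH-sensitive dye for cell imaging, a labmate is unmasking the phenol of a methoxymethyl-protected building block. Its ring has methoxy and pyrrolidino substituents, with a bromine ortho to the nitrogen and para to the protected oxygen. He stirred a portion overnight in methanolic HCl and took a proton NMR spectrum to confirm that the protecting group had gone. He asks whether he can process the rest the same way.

Switch to HBr, generated from acetyl bromide in methanol. Acid can probably release bromine reversibly from a ring this electron-rich. Chloride then allows debromination and chlorination, whereas bromide gives Br₂, which can restore the product. His NMR could miss the aryl chloride because its splitting pattern is the same. Slowly add about 4 equivalents of acetyl bromide to the substrate in dry methanol at −60 °C. Stir for 30 minutes cold and about 12 hours at room temperature, then evaporate to the hydrobromide. Precedent is narrow, so check a small batch by LC-MS first.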